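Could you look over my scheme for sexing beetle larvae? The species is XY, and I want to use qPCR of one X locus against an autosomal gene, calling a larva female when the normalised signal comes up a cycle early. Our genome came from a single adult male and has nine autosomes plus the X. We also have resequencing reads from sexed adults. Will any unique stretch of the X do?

No, because your male's Y may be partly assembled into his X or autosomes, even in megabase blocks. A target there would be missing from females.

Scale each adult's coverage to its autosomal level, keep the zeros, and plot female/male depth in windows. Choose a target where the ratio is near 2 and an autosomal reference where it is near 1. Treat stretches under about 0.3 as possible Y, and confirm by PCR that only males amplify. Some true Y exceeds that ratio, so try both assays on sexed adults before typing larvae.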